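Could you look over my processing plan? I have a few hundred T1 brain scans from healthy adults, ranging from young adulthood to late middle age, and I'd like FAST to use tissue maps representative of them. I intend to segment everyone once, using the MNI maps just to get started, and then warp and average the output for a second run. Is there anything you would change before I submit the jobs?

Yes, remove the MNI maps from your first run. Using them just to get started can still bias FAST, and because everyone is biased similarly, averaging won't cancel it. Segment in native space with no priors instead. Within five- or ten-year age bands, warp the partial volume maps to a band template and average each tissue. Register those priors back to each person and segment again with `-A` and `-a`. Include `-P` to keep them in the final classification, since age matching has no demonstrated advantage when used only for initialization.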